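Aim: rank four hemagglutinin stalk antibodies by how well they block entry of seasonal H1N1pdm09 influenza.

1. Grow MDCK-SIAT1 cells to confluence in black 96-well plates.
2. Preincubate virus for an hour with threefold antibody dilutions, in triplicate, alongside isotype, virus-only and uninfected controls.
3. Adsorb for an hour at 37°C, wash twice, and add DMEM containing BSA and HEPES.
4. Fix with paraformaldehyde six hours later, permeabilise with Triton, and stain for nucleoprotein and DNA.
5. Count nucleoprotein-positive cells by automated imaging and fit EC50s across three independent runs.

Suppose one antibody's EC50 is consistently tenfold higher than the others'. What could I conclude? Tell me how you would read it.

Stalk antibodies mainly stop the low-pH rearrangement that drives fusion, leaving attachment largely intact, so I first ask whether this assay can see that. It should, because antibody bound during preincubation travels into the endosome with the virion, and a virus that cannot fuse produces no new nucleoprotein. Six hours is normally enough for newly made nucleoprotein to stand well above the signal from incoming particles.

The absence of trypsin catches my eye, but an infectious stock already carries cleaved hemagglutinin and needs no further cleavage for its first entry. Leaving trypsin out and fixing early keeps the assay essentially to one round. That suits the aim, since effects on release, spread or cleavage of new hemagglutinin cannot contribute much to the ranking.

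Could washing away free antibody penalise one that dissociates quickly? It could a little, but much of the entry occurs during the hour at 37°C with antibody present, and staying bound until fusion is part of blocking entry. I also doubt that cell loss or nonspecific inhibition would explain the gap, since the DNA stain and isotype control would expose them. Detection relies on nucleoprotein, so the test antibodies are not competing for the stained epitope. Finally, threefold dilutions can resolve a tenfold shift, and consistency across three runs argues against a chance difference in inoculum.

I would go ahead as planned and conclude, with good confidence, that this antibody is about tenfold less potent at blocking entry of this virus into these cells under these conditions. The other three would rank above it, ordered only as far as their curves separate. The remaining risk is overextending the result, which does not identify why the antibody is weaker or establish poorer breadth or protection in an animal, where Fc-mediated activity also matters.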